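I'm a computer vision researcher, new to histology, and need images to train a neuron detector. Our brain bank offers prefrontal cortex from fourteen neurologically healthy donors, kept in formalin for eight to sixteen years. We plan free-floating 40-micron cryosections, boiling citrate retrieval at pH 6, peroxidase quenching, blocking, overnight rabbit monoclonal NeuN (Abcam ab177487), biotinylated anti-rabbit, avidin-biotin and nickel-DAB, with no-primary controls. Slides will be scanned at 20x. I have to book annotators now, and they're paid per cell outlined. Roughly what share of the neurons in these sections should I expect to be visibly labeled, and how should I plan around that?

In briefly fixed cortex, NeuN labels the large majority of neurons, so it is tempting to budget for nearly all of them. That depends on the antibody's target remaining recognizable, and these brains have spent eight to sixteen years in formalin. NeuN is sensitive to prolonged fixation, with staining often fading over months to years even though the neurons remain structurally intact. Reports of this fading are mixed across laboratories, however.

Boiling citrate reverses some of the masking, and avidin-biotin with nickel-DAB amplifies weak signal. The rabbit monoclonal may also tolerate fixation better than the older mouse antibody. None of this establishes that the target can be recovered after a decade, particularly if the formalin became acidic. Incomplete penetration and focus through 40 microns are smaller concerns, since free-floating staining at that thickness is routine and 20x resolves cell bodies well.

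The no-primary controls reveal only unwanted staining. They will look equally clean whether every neuron is labeled or none is. Missed neurons would also vary by donor and possibly by cell type, so the detector could learn from a biased subset while annotators run short of work.

The reasonable planning expectation is that only a minority of neurons will be clearly labeled, plausibly under a quarter, with some or even all donors close to zero. Substantial loss is likely, but the exact share is a rough judgment.

The main annotator booking should therefore wait for one pilot. Stain a section from every donor alongside briefly fixed human cortex as a positive control, and compare counts with adjacent sections stained with cresyl violet, a Nissl dye that shows neurons without an antibody. If the control works and the archival sections fall far short, train on Nissl images, or request briefly fixed tissue if NeuN is essential. Annotators can then be booked from the pilot counts.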